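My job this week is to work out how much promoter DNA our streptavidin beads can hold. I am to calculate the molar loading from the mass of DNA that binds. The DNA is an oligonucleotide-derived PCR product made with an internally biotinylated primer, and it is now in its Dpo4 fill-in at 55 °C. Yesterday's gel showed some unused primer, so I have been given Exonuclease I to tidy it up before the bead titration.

Adding the nuclease directly would be quickest, but it could spoil my capacity estimate. At 37 °C, Dpo4 can extend leftover primers into dimers before they are digested. Those duplexes resist Exonuclease I, and biotinylated ones would occupy beads and be counted as promoter DNA. I will column-purify straight from 55 °C to remove polymerase and dNTPs, add ThermoPol to 1X, and only then digest and repurify. Evidence on dimer amounts is thin, so I will check native and denaturing gels for new short bands before titrating.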